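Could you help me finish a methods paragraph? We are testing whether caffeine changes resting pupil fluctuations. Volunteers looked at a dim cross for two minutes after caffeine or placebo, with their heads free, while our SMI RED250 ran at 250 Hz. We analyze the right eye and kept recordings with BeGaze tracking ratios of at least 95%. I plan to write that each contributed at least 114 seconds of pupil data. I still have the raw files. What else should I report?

That sentence could badly overstate your data, because a 95% cutoff guarantees no minimum recording time. BeGaze deducts nothing for blinks and seems to allow them any duration, so prolonged tracking loss can go unpenalized. Even your recordings at 98% could lack more than 40 seconds of right pupil signal.

Start by exporting timestamps, diameters and event labels for each eye. Before filling any gaps, tally right-eye samples with a diameter above zero and no blink label. Divide by 250 to get measured seconds, and divide those by 120 to get coverage. These counts replace your 114-second claim.

Next, provisionally exclude recordings whose longest right-eye blink exceeds 5,000 ms, and review the rest for low coverage. That threshold is a practical choice, so compare it with your own blink durations.

I cannot predict how much you will lose. Graph coverage against the ratio and view both eyes' labeled traces for any mismatches. Short gaps shared by both eyes look like true blinks, while prolonged or one-sided gaps suggest dropouts.

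Finally, remove 100 ms before and after blinks, complete your cleaning, and recount usable seconds. Report the median and minimum of both times in retained recordings, with exclusions for each rule.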